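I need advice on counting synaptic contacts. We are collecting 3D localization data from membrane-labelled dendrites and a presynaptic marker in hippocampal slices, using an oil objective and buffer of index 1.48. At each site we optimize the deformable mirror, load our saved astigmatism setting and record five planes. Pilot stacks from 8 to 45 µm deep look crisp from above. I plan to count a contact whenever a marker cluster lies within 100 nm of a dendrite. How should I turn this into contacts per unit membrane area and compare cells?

Secure the z coordinates first, because both your distance threshold and your membrane area depend on them. Even after mirror correction, higher-order spherical aberration increases with depth and makes spots less elliptical. With a saved setting, deep planes get compressed. Objects above one another can become false contacts, and cells will seem to differ simply because of where they lie. Crisp top views cannot rule this out.

Inspect the pilots from the side for flattened, disconnected slabs. Affected stacks need recording again. Rescaling cannot recover their precision, since z error is about the uncertainty in the spot width difference, wx − wy, divided by its slope against z.

For the new recordings, raise the astigmatism with depth so that the calibration stays constant.

1. Measure wx − wy against z at the coverslip for each colour.
2. Simulate spots, vectorially if possible, with the mismatch term W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Use depth d, sample index ns, oil index ni and normalized pupil radius ρ, restricting NAρ to below ns.
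3. Refocus, and take out only the modes you actually correct.
4. Fit spots with a range of added astigmatism using your own software. For each depth, list the amplitude that comes closest to the coverslip curve.
5. At every dendrite, measure depth, pre-correct spherical aberration, optimize on blinking molecules and add the listed amplitude.
6. Record overlapping planes, assign z from the matched curve, correct drift and focal shift, register the colours and merge.

Accept a site only if spot elongation switches direction across focus, scaled stage steps are recovered, and hollow dendrites line up between planes. Then fit the membrane surface, count clusters within 100 nm and divide by area. Compare cells at similar depths, since these checks do not establish absolute diameter accuracy. Stay within about 50 µm, beyond which background tends to limit both correction and detection.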